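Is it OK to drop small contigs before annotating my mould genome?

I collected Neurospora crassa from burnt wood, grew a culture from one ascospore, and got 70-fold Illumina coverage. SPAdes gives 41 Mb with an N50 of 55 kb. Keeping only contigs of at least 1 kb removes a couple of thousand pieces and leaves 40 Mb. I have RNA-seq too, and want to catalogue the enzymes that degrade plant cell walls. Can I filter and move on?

Yes, filter it and annotate.

A length cutoff is misleading when a short-read de Bruijn assembly comes from a diploid with about 1% heterozygosity or more. Such an assembly can break into redundant fragments, probably representing the two alleles, and end up around half again too long despite missing real sequence. Filtering makes it look tidier without fixing it. In that situation you would map the reads back and compare heterozygosity and depth with expectations before trusting any gene count.

Your culture came from a single N. crassa ascospore, so it is haploid. There are no allele pairs to pull apart, and you have no need for a parameter sweep aimed at them. Your small contigs are most likely repeats, poorly covered stretches, or traces of contamination.

The ordinary workflow will do:

1. Save the unfiltered assembly, then make a working copy containing contigs of 1 kb and above.

2. Screen for contaminants using GC content, coverage, and similarity searches. Put mitochondrial contigs in a separate file.

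3. Record total length and N50, and run BUSCO with a suitable fungal lineage. Your 40 Mb is about right for this species.

4. Identify repeats and soft-mask them.

5. Align your RNA-seq with a splice-aware aligner, and predict genes using those alignments together with fungal proteins.

6. Assign carbohydrate-active enzyme families with a tool such as dbCAN, and predict signal peptides to identify likely secreted enzymes.

7. Inspect models at contig ends so that one interrupted gene is not counted twice. Compare your catalogue with the published N. crassa annotation.

8. Before calling any enzyme absent, search the unfiltered contigs and the reads for it.

In your methods, give the assembler version, the cutoff, and the amount of sequence removed.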